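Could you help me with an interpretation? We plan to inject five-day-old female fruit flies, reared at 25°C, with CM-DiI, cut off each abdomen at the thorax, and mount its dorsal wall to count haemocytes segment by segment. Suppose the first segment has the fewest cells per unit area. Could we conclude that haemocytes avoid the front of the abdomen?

Not yet, because one of the regions you're comparing lies beside your cut. A stain that picks out one cell type in an undamaged animal may also enter injured tissue, whose glow then conceals the cells nearby.

Your cut is likely to tear flight muscle. In adult mosquitoes, torn flight muscle takes up CM-DiI and hides haemocytes in the thorax and first abdominal segment. For fruit flies this is only a suspicion, but if it holds, your first segment will read low, and you could mistake concealment for avoidance.

Test it with the approach that works in mosquitoes, which is to count through the dorsal cuticle of the whole animal. Chill the labelled flies, move their wings aside, and count within fixed boundaries without squeezing the thorax. Then dissect those same flies and recount, including a rear segment for comparison. If the dye is misleading you, first-segment counts should fall as fluorescent fibres appear, while rear counts hold steady. In that case, build your map from intact flies.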